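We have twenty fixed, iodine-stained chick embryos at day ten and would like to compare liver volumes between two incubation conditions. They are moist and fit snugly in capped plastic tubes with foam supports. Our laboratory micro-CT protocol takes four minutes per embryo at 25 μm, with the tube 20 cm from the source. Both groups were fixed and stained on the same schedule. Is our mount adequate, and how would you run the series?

Keep your present mount and run the standard protocol. Heating of the specimen becomes a concern in submicron work, where tissue stays very near the source for a long time and layers one cell thick can blur or deform. That is when reflective Mylar around the tube is worth adding. Your embryos spend four minutes at 20 cm, and you are outlining an organ millimetres across, so there is no reason to add shielding or change the support.

1. Drain excess liquid and seat each embryo so that the foam holds it without squeezing the abdomen. Cap the tube to keep it moist.

2. Let the tubes reach the temperature of the scanner room while you warm up the source and collect the usual flat and dark fields.

3. Fix each tube firmly to the stage, and check that the embryo stays in view through a complete turn.

4. Scan at 25 μm with identical settings throughout, alternating between the two groups so that scan order does not follow incubation condition.

5. Compare projections from the same angle at the beginning and end. Correct small rigid shifts in software, and reseat and rescan any embryo that has slipped.

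6. Reconstruct every dataset with the same parameters. Check that the stain has reached the centre of each liver, since a pale core could be left out of the segmentation.

7. Outline the liver by intensity, correcting its borders by hand where it touches other organs. Whoever does this should not know the group labels.

8. Multiply the number of liver voxels by the voxel volume, which is 0.000015625 cubic millimetres, and compare the groups using one value per embryo.

Report the results as volumes of fixed, stained livers. Preparation can shrink tissue, so they may be smaller than the volumes in life even when the images are excellent.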